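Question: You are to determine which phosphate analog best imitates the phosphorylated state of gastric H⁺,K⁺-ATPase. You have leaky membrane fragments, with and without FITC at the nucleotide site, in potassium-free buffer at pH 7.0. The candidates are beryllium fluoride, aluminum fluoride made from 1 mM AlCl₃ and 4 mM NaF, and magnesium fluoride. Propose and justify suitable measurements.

Model answer: One might fear that sealed vesicles would keep reagents from some pumps, but these fragments are leaky.

More important is that the convenient readout, fluorescence, places a sensing molecule among the very chemicals being compared. If one of them suppresses the sensor, the instrument cannot distinguish that from a real response. Thus nematodes stained in the presence of the sulfide donor GYY4137 look almost free of superoxide, probably because the donor quenches the stain.

Here the sensor is FITC, and aluminum fluoride is known to dim it severely and apparently nonspecifically, although direct reaction is unproven. Its trace would read too low, and the analog would be ranked as remote from the natural state on false grounds. An unlabeled control has no dye to dim, and a fluoride-free control has no complex to dim it.

Aluminum fluoride should therefore be excluded from the fluorescence ranking and assessed structurally or through radiolabeled antagonist binding. At 37 °C, form authentic E2P phosphoenzyme with 5 mM MgCl₂ and 5 mM phosphate. In fresh cuvettes, test 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF, allowing the latter nine minutes. After correcting for dilution and drift, expect beryllium's rise of about 7% to resemble the reference, while magnesium fluoride falls about 8%.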